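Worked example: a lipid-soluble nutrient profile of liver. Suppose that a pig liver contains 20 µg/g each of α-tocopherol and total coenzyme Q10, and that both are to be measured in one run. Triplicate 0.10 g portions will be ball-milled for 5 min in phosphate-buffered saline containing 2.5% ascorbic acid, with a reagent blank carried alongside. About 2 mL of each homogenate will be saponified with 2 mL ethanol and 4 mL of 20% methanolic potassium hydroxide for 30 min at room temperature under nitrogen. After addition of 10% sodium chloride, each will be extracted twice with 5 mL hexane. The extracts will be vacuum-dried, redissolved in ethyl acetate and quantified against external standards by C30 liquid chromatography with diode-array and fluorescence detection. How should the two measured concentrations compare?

Each portion starts with 2 µg of each compound, and milling should release both. Alkali makes tocopherol easy to oxidise, but you have about 50 mg of ascorbic acid, nitrogen and a short, cool incubation. Little should be lost, and two hexane extractions should collect most of it.

Coenzyme Q10 is more vulnerable at that step, in roughly 10% potassium hydroxide. Much of it starts as ubiquinol, which readily oxidises in base. The quinone can then undergo substitution of its methoxy groups or cyclise to ubichromenol. Excluding oxygen does not prevent these latter reactions, and ascorbate cannot be relied on to keep it all reduced. The products either stay in the alkaline layer or elute away from the Q10 peak. Any surviving ubiquinol also elutes separately and would be missed against a ubiquinone standard. Neither your untreated external standards nor the blank will reveal these losses.

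Expect α-tocopherol near 20 µg/g and Q10 lower, probably substantially, although the size of the shortfall needs a spike carried through saponification. For total Q10, extract a separate portion without alkali, using propanol or ethanol and hexane, and oxidise it to ubiquinone before measurement.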